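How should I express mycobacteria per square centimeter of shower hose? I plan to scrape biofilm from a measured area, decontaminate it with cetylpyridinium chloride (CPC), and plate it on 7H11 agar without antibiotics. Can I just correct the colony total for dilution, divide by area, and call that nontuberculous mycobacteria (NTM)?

Acid-fast stain about 20 random colonies and identify a few first. With CPC and antibiotic-free agar, one chloraminated system's highest-count cold taps give unflushed-water isolates of which MALDI-TOF mass spectrometry confirms under a tenth as NTM. Whether biofilm follows suit is unsettled, but your total would then greatly overstate confirmed NTM. Unless nearly all check out, identify a random 10% or more per sample and multiply its count by the NTM fraction. Report both numbers, and don't declare a hose low in NTM because the adjusted one is small.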